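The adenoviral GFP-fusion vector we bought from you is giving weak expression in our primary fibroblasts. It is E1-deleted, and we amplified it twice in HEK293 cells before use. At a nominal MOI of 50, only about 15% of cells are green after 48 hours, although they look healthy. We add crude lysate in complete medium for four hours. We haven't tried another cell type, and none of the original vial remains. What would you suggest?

My best bet is inefficient entry, because primary fibroblasts have little of the CAR receptor that Ad5 vectors use. An MOI of 50 often gives results like yours.

The quickest check is to run lysate dilutions on fibroblasts alongside A549 or HeLa cells and compare GFP at 48 hours.

- If only the fibroblasts are poor, improve delivery. Try MOIs of 100, 300 and 1,000 in a small volume with 2% serum, topping up after four hours and leaving overnight. Polybrene at about 4 micrograms per mL often helps. Purify the virus if that much lysate is toxic.
- If both are poor, the dose is probably lower than you think. Measure infectious titer by hexon staining on HEK293 cells, since a particle count can overstate it tenfold or more.
- If the titer is good but GFP remains weak, the fusion may be dim or unstable, or the insert may have been lost. An anti-GFP Western and PCR across the insert should separate these.

Because HEK293 amplification can occasionally generate replication-competent virus, test for E1 before scaling up, allowing for carryover of cellular DNA. If that is confirmed or the insert has changed, ask us for fresh stock and set aside first-passage aliquots. If entry remains limiting, an RGD-modified or Ad5/35 vector, or a lentivirus, is the best fallback.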